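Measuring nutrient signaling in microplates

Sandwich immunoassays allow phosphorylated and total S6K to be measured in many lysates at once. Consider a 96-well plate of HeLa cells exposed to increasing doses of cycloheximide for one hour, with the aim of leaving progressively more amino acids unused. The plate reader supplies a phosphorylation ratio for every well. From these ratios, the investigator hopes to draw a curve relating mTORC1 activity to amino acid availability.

This design changes two things together. As translation slows, cells also stop replenishing NPRL2, which restrains mTORC1 within GATOR1. Its half-life is roughly 15 minutes when tagged and overexpressed, although endogenous turnover and the resulting bias remain uncertain.

Build the curve with amino acids themselves. After 50 minutes of amino acid starvation, add graded amounts of a complete mixture, leaving glucose and any dialyzed serum unchanged. Lyse 10 minutes later and compare phospho-T389/total S6K with mock additions. Wherever cycloheximide is indispensable, measure NPRL2 over time in parallel wells using a validated antibody.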